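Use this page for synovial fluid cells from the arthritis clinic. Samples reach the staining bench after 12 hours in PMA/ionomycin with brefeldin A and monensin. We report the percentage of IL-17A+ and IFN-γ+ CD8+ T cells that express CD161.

1. Stain for viability, CD3 and CD8, but withhold anti-CD161. Activation apparently internalizes CD161, so surface labeling undercounts it.
2. Fix and permeabilize with Foxp3 buffers, which preserve clone DX12 binding, and block Fc receptors.
3. **Add DX12 with the cytokine antibodies** for 30 minutes at 4°C to reach the hidden protein. Wash twice in permeabilization buffer.
4. Report CD161+ producers over all producers, noting that intracellular CD161 is included.
5. Compare against identically processed unstimulated cells, because full recovery is unproven.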